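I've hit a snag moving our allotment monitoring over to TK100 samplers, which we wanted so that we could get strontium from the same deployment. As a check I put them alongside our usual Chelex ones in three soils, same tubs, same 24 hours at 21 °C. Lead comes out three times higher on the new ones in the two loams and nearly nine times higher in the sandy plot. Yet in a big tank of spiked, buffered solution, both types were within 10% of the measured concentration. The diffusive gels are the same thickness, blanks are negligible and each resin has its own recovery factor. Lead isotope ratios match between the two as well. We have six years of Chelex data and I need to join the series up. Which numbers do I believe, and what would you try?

Believe the Chelex numbers, and don't join the series with a correction factor, since the difference already depends on the soil. Treat the TK100 lead concentrations as upper bounds.

The TK100 samplers are most likely acidifying the soil against their windows, though that needs checking directly. The resin contains an acidic exchanger, HDEHP, which releases protons as it takes up calcium and other cations, and a modest pH drop can free a lot of lead. A buffered tank would hide this, while sand, probably your least buffered soil, would show it most. Even chalky soils can read high. Matching isotope ratios don't rule it out, because the extra lead can come from the same source. Leftover cleaning acid would do the same. Poor contact or drying at the Chelex samplers is a distant third.

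I would keep Chelex for lead and use TK100 for strontium, which competing cations tend to displace from Chelex. Deploy them several centimetres apart or in separate tubs. That protects your six years of data for the cost of one extra sampler.

To confirm the cause and see whether one sampler could still do both, try these in order.

1. Redeploy both types in the sandy soil, and put a flat pH electrode on each footprint immediately after removal. A drop only under TK100 would largely settle it. Bulk pH will miss such a thin layer.

2. Rinse a spare TK100 disc in water until the washings are steady, then transfer it to 20 mL of unbuffered 10 mM sodium nitrate. Acid that washes out is carryover, while a fresh drop in the salt means exchange.

3. Condition discs in repeated changes of clean 10 to 100 mM sodium nitrate, brought to about pH 6, until the pH holds, and finish in 10 mM. This is an unproven fix, as soil calcium may displace more protons. Recheck blanks, uptake and recovery for both elements.

4. Compare conditioned TK100, untreated TK100 and Chelex in triplicate in all three soils, using equally wet pastes. If conditioning closes the gap, overlap both types for a full season across your plots before switching.

Check the strontium too, as acidification and calcium competition can bias its concentration, although its isotope ratio should be less sensitive. Your lead isotope ratios are usable from either resin, but recheck their agreement in plots with mixed lead sources.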